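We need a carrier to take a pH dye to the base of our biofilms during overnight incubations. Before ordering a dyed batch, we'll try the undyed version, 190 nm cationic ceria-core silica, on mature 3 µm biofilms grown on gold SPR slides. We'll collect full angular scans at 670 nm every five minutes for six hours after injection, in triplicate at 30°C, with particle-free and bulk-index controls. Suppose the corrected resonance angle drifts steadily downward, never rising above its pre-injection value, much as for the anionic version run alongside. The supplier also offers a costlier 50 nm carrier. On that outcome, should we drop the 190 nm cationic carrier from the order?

At 670 nm we sense only the first couple of hundred nanometres above the gold, so particles sitting on a 3 µm biofilm are invisible, while those reaching its base should raise the angle. It would be natural for us to read no rise as no arrival, especially as cationic particles can stick in an anionic matrix.

Could the particles themselves lower the angle? Silica and ceria both have higher refractive indices than water or cells, so replacing either should raise it. Are they too large to register? A 190 nm sphere near the gold lies substantially within the field, so modest coverage should show. Temperature, the suspension's bulk index and ordinary biofilm ageing are covered by our controls.

That leaves us needing to explain the fall, because simple exclusion should give a flat corrected trace. A decline suggests that adding particles makes the base lose material, through swelling, loosening or detachment, and the angle reports only the sum of that loss and any arrival. Particles filling one percent of the sensed volume would be cancelled by cells vacating roughly three or four percent of it. If both processes run gradually together, we might never see a rise despite delivering plenty of carrier for fluorescence. The anionic trace can't settle this, since we don't know that those particles stay out, and a shared biofilm response could dominate both curves. Six hours also falls short of our overnight use, and nothing here shows that the 50 nm version would do better.

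We shouldn't drop the 190 nm carrier on that outcome. We'll hold the order, leave the same slides incubating overnight, and examine fixed cross-sections by electron microscopy, where the ceria cores can be located without dye. Cores at the base of a still-attached film would keep it on the order, while cores confined to the top, or a lifted film, would remove it. Masked arrival is only a possibility, but we're quite sure this drift cannot exclude it.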